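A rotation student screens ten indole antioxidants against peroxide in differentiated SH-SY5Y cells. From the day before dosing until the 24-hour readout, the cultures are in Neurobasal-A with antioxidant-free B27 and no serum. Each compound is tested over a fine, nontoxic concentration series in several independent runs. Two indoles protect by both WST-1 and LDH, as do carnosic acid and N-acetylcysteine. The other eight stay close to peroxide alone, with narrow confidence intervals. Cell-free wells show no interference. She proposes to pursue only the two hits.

Question 1. When would inactive compounds in such a screen deserve another chance in a different medium?

They would deserve it if they had been tested only in DMEM with 1% serum. Protection can go unseen there and then appear, without pretreatment, in cells placed a day earlier in Neurobasal-A with antioxidant-free B27. Because N-acetylcysteine is effective under both conditions, it cannot exclude that possibility.

Question 2. Does this apply to her eight negatives?

It does not. Her cultures spent the preceding day and the whole exposure in the Neurobasal formulation. Carnosic acid, the reference that can fail in DMEM, also worked. She has no reason to add a medium comparison before choosing.

Question 3. How should she proceed?

She should advance the two hits as planned. For all ten, she should tabulate 100 × (compound with peroxide − peroxide alone) / (vehicle − peroxide alone), with confidence intervals. The eight are reported as showing no detectable protection under her stated conditions, which leaves open how they would behave in other cells or against other injuries.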